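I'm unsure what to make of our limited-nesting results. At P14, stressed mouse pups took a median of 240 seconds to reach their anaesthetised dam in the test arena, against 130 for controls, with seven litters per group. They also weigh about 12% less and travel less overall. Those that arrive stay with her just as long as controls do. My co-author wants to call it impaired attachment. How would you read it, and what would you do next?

I'd read it as slower approach in smaller, less active pups, and I wouldn't call it impaired attachment yet. Delayed motor or sensory development could explain the latency, as could fear of the arena, and the normal contact time suggests that the dam is still attractive. That comparison only includes pups that arrive, though, so it could miss the most affected ones.

I'd start with the videos and data you already have.

- Split latency into time to leave the start and time travelling, and score immobility, moving speed and path directness. Slow, direct travel suggests a motor limitation, wandering suggests trouble locating her, and a late start suggests freezing or altered arousal or motivation.
- Report the proportion arriving, and keep timeouts as censored observations in a survival model that accounts for litter. Your sample size is seven litters per group.
- Plot latency against weight within each group. Adjusting for weight is informative but can't settle it, because the treatment also changed weight.

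Next, I'd run a choice between the anaesthetised dam and an unfamiliar female at a similar stage of lactation. Start the pup midway, about 5 to 10 cm from each so that walking matters little, and score first choice and share of contact time over five minutes. Keep both females equally warm, counterbalance sides and score blind. Check first that controls prefer their mother, since pups may happily accept any lactating female. If they don't, a virgin female is an easier, though less specific, comparison.

Pups this age may freeze on an entirely clean floor, even with the dam present. For both groups, pilot an even layer of 30 cc of the litter's own soiled bedding mixed with 100 cc of clean corncob, replaced for each pup. Plan the collection ahead, since limited-nesting cages provide little bedding.

Record eye opening, a brief walking test and pup temperature too, as smaller pups cool faster and cold slows them. Testing separate littermates at P16 would show whether they catch up.

A weaker preference despite adequate movement would support your co-author, especially if the dam were also less effective at quieting isolation calls. For now, I'd write that "limited nesting slowed approach to the dam, alongside reduced weight and locomotion, with no detectable change in contact time among pups that reached her."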